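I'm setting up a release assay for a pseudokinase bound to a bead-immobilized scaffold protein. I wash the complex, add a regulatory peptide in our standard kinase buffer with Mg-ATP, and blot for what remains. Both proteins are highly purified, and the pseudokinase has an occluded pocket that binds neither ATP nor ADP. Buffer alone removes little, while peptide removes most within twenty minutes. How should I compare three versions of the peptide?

Keep adding the peptides directly to your washed beads. Extra preparation matters for an active kinase stalled on its substrate, as with aPKC on Lgl, where regulators seem to speed the loss of bound ADP. Isolation can leave that pocket empty, so ATP alone drives rapid release unless Mg-ADP is restored first. Your protein binds neither nucleotide, which rules out that problem and leaves preloading with nothing to do.

Divide one bead preparation among the three peptides and a buffer control, keeping temperature, volume and peptide concentration equal. Take a starting sample and further samples at about 2, 5, 10, 20 and 40 minutes, separating and washing the beads promptly.

Divide each pseudokinase band by its scaffold band, then by the starting ratio. Fit the remaining fraction to P + (1 − P)exp(−kt), with P as the plateau, and compare initial rates, k(1 − P), against buffer. Use early slopes for curves that barely fall. Repeat with independent preparations, and try less peptide if all three look identical.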